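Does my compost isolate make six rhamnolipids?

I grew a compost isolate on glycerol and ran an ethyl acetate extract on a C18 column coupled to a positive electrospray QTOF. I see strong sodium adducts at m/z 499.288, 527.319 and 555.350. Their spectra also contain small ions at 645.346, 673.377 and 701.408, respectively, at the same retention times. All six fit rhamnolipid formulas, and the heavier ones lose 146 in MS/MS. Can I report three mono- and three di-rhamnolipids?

Best answer: So far, your data support three putative mono-rhamnolipids. These can give weak di-rhamnolipid ions, probably because rhamnose released in the source attaches to intact molecules. The resulting ions have the right formula and can lose sugar in MS/MS, so neither observation establishes production. Counting them could double your list, while calling them the parents of the lighter ions would discard your real products.

1. Overlay the extracted ion chromatograms of each pair differing by 146.0579 Da, such as 527.3191 and 673.3770.

2. Count both members only if each has its own peak. A genuine di-rhamnolipid normally elutes before its mono partner on C18.

3. If the apex and shape match, count one compound. Where the lighter ion dominates and the heavier has no separate peak, provisionally choose the mono-rhamnolipid. Finding this in all three pairs, and again in a second separation, strengthens the case.

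4. Check the direction, because real di-rhamnolipids also shed rhamnose and intensity is not proof. Compare retention with mono and di standards, and inject pure mono-rhamnolipid at a similar concentration to see whether your source creates the heavier ion. Alternatively, purify the peak for HSQC. One rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm, although NMR can miss traces.

5. Use dilution only as support. In principle, it disproportionately suppresses an ion formed from two molecules. Lowering the cone voltage is ambiguous because it may preserve either kind of heavy ion.

6. Assign chains from MS/MS of the accepted compound. Losing 170.131 Da indicates a terminal saturated C10 unit, leaving the other chain by difference.

7. Report accepted congeners as putative unless you have a standard or NMR, and list their coeluting partners as probable source artifacts.

Evidence for sugar addition is limited and the mechanism is inferred, so step 4 matters. Your isolate might also make di-rhamnolipids that you have not detected.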